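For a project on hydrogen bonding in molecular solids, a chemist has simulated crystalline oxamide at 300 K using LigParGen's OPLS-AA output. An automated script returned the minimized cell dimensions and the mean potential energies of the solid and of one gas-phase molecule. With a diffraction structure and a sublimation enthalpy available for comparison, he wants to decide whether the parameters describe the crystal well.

For N molecules, the script's averages give the cohesive energy as E(solid)/N − E(gas molecule). Roughly, its magnitude is the number of favorable contacts per molecule multiplied by their average strength. Disorder spoils contacts, whereas larger charges strengthen them. The errors can cancel, so matching the sublimation enthalpy does not establish crystallinity. Nor does the minimized cell, which was recorded before thermal motion began.

Contact strength is in question because LigParGen derives fresh charges, making it effectively a separate force field from tabulated OPLS-AA. Its stronger charges seem to explain why its urea becomes a dense amorphous solid with a plausible energy. That is evidence from one compound, so oxamide needs testing.

It follows that strength and order must be examined separately. For strength, compare the donor and acceptor charges with tabulated values. For order, simulate both parameter sets for at least 10 ns at 300 K and 1 bar, using about five cells along each independently scaled axis. Jumbled molecules that neither move nor turn signal amorphous collapse. Interpret the energy only where the experimental packing remains.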